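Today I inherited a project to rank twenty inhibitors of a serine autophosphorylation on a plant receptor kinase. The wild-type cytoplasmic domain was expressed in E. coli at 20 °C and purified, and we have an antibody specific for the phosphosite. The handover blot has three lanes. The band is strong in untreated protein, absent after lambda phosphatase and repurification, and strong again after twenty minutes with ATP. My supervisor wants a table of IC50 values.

My first question is whether the folded protein can still perform this reaction. Some sites, such as Ser97 of DYRK1A, are phosphorylated once during folding, and the stripped mature enzyme cannot restore them. There I would need an activation-loop phosphomimetic, Y319E or Y319D, expressed at about 6 °C to get a low baseline that responds to ATP.

The third lane settles it for my kinase. Mature, dephosphorylated protein readily puts the phosphate back, so I have no reason to mutate it or express it colder. I will use the ordinary assay on wild type.

1. I will dephosphorylate one batch large enough for all twenty compounds, then repurify it as before so that leftover phosphatase cannot erode the signal.
2. I will run a short ATP time course and choose a point where the band is still rising linearly. Twenty minutes may already be on the plateau, which would make inhibitors look weaker.
3. I will blot a dilution series to find a loading within the antibody's linear range.
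4. I will preincubate equal amounts of kinase with serial dilutions of each compound, holding DMSO at 1%. Every blot will carry vehicle and no-ATP controls.
5. I will start all reactions with the same ATP concentration and stop them in SDS sample buffer at the chosen time.
6. I will probe for the phosphosite and total kinase, and take their ratio as the signal.
7. I will calculate relative activity as (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal), fit a four-parameter logistic curve, and repeat the titrations on separate days.

The table will give each IC50 with its uncertainty. I will state the ATP concentration beside it, since competitive inhibitors look less potent as ATP rises. The protein already in the freezer is suitable, so I can begin the time course tomorrow.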